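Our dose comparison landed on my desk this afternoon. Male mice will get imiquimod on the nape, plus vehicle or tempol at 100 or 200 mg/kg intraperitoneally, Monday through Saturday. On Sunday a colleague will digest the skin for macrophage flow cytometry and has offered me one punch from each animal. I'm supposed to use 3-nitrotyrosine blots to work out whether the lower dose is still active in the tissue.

Nitrotyrosine in this skin reflects recent dosing and keeps no lasting tally of protection. At the higher dose it falls within half an hour and is back to the diseased level a day later, even with fewer macrophages present. Sunday's punches could therefore make both doses look useless.

What I need is skin taken 30 minutes after the needle. An extra Sunday injection might disturb the flow readout, so I'll request my own animals and finish them after Saturday's dose. I'll inject ten minutes apart, rotating through vehicle and both doses, and offset the cream applications to match. Each piece goes directly into liquid nitrogen.

For the gel, I'll extract with 2% SDS plus protease inhibitors, run about 50 µg, and normalize entire lanes to GAPDH. Vehicle lesions must read above healthy skin before I compare doses.

I have little to go on about the peak, and nothing for 100 mg/kg. I'll try that dose at 30 minutes, four hours and just before redosing before I call it inactive.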